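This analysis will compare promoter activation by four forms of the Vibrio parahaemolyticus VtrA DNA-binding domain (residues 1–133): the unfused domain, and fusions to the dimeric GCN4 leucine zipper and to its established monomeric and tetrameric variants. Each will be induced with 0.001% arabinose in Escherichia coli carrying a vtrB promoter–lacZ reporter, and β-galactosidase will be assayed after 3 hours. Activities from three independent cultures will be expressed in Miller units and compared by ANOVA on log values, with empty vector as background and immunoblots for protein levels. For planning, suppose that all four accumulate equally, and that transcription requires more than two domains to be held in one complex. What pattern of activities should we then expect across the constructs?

GCN4 zippers set their association state through the packing of hydrophobic core residues, and β-galactosidase reports how well the attached domains activate vtrB. Fusion could in principle change that assembly, but these are established, self-contained modules attached to the same domain. To alter the pattern, VtrA would have to break up the tetramer or drive the smaller forms into larger complexes, and nothing here suggests either.

If more than two domains must be held together, only the tetrameric fusion qualifies. It should give Miller units well above background, while the unfused domain, the monomeric fusion and the dimeric fusion should all remain at or near the empty-vector level. The ANOVA on log values, followed by corrected pairwise comparisons, should separate the tetramer from every other group. The size of that increase cannot be predicted from the model.

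With equal protein levels on the immunoblots, this pattern will be read as showing that dimerisation is insufficient and higher-order assembly activates the promoter. It will not distinguish a requirement for three domains from one for four.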